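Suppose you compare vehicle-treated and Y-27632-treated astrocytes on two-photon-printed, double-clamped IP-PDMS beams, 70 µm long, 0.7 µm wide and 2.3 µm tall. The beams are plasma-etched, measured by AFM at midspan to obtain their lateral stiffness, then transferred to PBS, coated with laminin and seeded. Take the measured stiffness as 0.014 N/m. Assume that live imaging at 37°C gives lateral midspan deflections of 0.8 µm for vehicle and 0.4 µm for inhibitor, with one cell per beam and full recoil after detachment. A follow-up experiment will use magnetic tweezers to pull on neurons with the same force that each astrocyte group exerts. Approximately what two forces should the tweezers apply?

Multiplying stiffness by deflection gives us about 11 nN for vehicle and 5.6 nN for inhibitor. One cell per beam makes the attribution clear, and full recoil argues against permanent deformation. But we measured stiffness before immersion and warming, so we need to ask whether the cells pulled on the same spring.

For lateral bending, I = hw³/12, or about 0.066 µm⁴. If we take a modulus of roughly 15 MPa, a remembered value for IP-PDMS, then k = 192EI/L³ is about 0.0006 N/m. Our measurement is some 25 times higher. A width error alone would require beams nearly three times wider than stated, and stretching at 0.8 µm deflection adds only about 0.3 nN, so neither explains the gap.

We could have a stiff skin from plasma etching, or tension from shrinkage between the clamps. For a taut beam, k is approximately 4T/L, so we need about 0.24 µN of tension, corresponding to just 1% strain. That is very plausible for a printed polymer, and it would make the calibration fragile. With silicone-like thermal expansion, warming from room temperature to 37°C could remove around 0.4% strain, and slight swelling could remove much of the rest. An oxidized skin could also change in water. A slackened beam would still recoil, so that observation cannot reassure us.

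We therefore run a real risk that 11 and 5.6 nN overstate the forces, possibly severalfold. Even the twofold ratio could shift, because stretching matters more once tension is lost. Before setting the tweezers, we should measure the lateral force–deflection curve of laminin-coated beams in medium at 37°C, after a culture-length soak, and apply the forces read at 0.8 and 0.4 µm. The dry stiffness does not reliably determine either one.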